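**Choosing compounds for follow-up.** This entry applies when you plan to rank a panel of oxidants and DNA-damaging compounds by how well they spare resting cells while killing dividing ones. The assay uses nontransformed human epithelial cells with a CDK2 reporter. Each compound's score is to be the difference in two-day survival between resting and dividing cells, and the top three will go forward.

1. Film CDK2 activity every 12 minutes, before and throughout treatment. Stress rapidly makes many cycling cells quiescent, and the share differs between stresses, so starting labels can distort rankings.
2. Separate already quiescent, newly CDK2-low and persistently cycling lineages, because pooling the last two can hide protection.
3. Classify survivors at one fixed time and count later deaths, since early deaths otherwise count as persistent.
4. Cross-check wild type against p21 knockouts, with compound and vehicle, because genotype is set before dosing.
5. Advance the three compounds with the largest survival gap between already quiescent and persistently cycling lineages.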